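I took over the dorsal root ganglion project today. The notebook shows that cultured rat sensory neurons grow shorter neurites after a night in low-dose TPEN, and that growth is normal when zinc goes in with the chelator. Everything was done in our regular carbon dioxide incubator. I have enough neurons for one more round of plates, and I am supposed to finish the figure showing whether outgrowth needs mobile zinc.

I should run PSP-2 and PSP-2 preloaded with equimolar Cu(I) beside vehicle and TPEN. PSP-2 gets into cells and is selective for Cu(I), so it tests the alternative that the notebook leaves open.

It is tempting to think cellular copper is held too tightly for TPEN. However, oxygen turns TPEN-bound Cu(I) into Cu(II), which keeps pulling the exchange forward. Would added zinc stop that too? TPEN's apparent Cu(I) affinity near neutral pH is log K′ ≈ 16.8 − log[1 + 10^(7.19 − pH) + 10^(15.6 − pZn)], where pZn is −log of free molar zinc. At pH 7, just 1 nM free zinc costs about a millionfold in affinity. I would see rescue with either metal.

I will reserve some neurons for a viability pilot, starting TPEN below 1 µM and titrating both PSP-2 forms. If only unloaded PSP-2 mimics TPEN, copper is implicated and I cannot credit zinc. If PSP-2 does nothing, I need mass spectrometry showing that copper fell before I favor zinc. Even then, iron and manganese remain possible, so zinc imaging would come next.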